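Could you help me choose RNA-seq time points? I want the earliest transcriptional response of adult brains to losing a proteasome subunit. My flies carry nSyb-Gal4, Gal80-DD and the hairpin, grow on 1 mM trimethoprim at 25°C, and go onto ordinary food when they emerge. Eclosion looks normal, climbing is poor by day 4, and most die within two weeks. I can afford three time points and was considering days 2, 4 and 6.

Change the rearing before you book any sequencing. Trimethoprim-stabilized Gal80-DD leaves considerable nSyb-Gal4 activity at 25°C, so your day-2 brains may have been responding to knockdown since larval life. Successful eclosion does not exclude this.

Set the experimental and control-hairpin crosses on 1 mM trimethoprim at 18°C and leave them there through pupation, which takes about three weeks. The cold probably weakens Gal4 enough for Gal80 to contain it. Transfer adults to drug-free food at 25°C as they emerge.

Next, establish that they start healthy. Test day-1 climbing in at least five cohorts of 10–15 males per genotype, and stain larval and day-1 brains for ubiquitinated aggregates. That stain matters because RNAi can do harm while a reporter remains invisible. Whole-head qPCR is no substitute, as other tissues dilute the neuronal change.

If both checks resemble controls, follow climbing weekly and sequence on day 1, just before decline, and early in decline. Expect a slower course than you see now. Some leak may survive cooling, so compare genotypes in the day-1 libraries too.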